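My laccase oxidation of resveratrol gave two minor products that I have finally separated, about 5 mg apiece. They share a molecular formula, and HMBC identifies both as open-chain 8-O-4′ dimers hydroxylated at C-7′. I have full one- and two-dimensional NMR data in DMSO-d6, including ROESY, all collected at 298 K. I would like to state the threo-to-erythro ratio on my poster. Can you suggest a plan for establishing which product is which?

Pairs like yours arise when radical coupling forms a quinone methide and water adds to either face. The resulting C-7′–C-8′ bond can rotate, which probably explains why both products show virtually the same proton coupling, just above 6 Hz, in DMSO-d6. Neither the familiar large-versus-small coupling rule nor your ROESY will sort them.

Your carbon data should do so, provided the samples were run under matching conditions. Trace C-7′ and C-8′ through the HSQC and HMBC maps, then overlay the one-dimensional carbon spectra. Look for one product in which both peaks sit about 0.5–1 ppm higher. That is your working threo assignment.

Next, make up each product in acetone-d6. Take the splitting from H-8′, since the hydroxyl can split H-7′ further. Your threo candidate should come out near 7 Hz and the other slightly below 6 Hz. Experience with this check is thin, so require it to agree with the carbons, and otherwise print the ratio as tentative. Keep the two solvents' shift tables separate, because changing solvent can move these carbons more than changing diastereomer does.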